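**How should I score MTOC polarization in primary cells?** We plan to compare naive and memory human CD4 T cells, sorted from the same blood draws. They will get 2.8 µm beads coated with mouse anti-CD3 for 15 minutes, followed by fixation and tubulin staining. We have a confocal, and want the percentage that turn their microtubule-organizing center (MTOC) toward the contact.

**Best answer:** Donor variation is the usual concern, but your subsets are paired within donors. Think instead about your landmark, which is small, loose and in the grip of the thing you are measuring. When a specimen can move the landmark, a short distance doesn't tell you which object travelled.

Primary human T cells can partly or fully engulf beads of this size within minutes. A swallowed bead may sit beside the MTOC with no surface synapse, so a distance score could run high, and the subset that takes up more could seem to polarize better. Labs differ in how much uptake they see, so measure yours.

After fixing, but before permeabilizing, add fluorescent anti-mouse IgG, which labels exposed beads and leaves enclosed ones dark. Use rabbit anti-tubulin, and take z-stacks with phalloidin to catch deep wrapping. Report the engulfed or deeply wrapped fraction for each subset. If it is small, score only confirmed surface contacts. If it is large, the remaining cells may be unrepresentative, so stimulate on flat antibody-coated glass, as you would for Jurkat cells, which can engulf beads efficiently.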